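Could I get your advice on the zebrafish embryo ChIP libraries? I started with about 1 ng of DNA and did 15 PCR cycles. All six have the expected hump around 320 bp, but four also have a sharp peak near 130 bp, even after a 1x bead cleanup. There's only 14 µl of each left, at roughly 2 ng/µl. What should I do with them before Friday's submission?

That 130 bp peak is almost certainly adapter dimer, and I'd give the four affected libraries one more bead cleanup at 0.8x. Dimers cluster very efficiently, so they take more than their share of reads. You have enough material: 2 ng/µl at 320 bp is about 9.5 nM, with 28 ng per tube, although some of that is dimer.

First ask the facility for its minimum volume, concentration and dimer limit, often around 0.5 to 1% for patterned flow cells. Bring each library to 50 µl with 10 mM Tris, pH 8, so the ratio is easy to pipette accurately, and add 40 µl of well mixed, room temperature beads. Bind for five minutes, wash twice with fresh 80% ethanol, dry only until the shine goes, and elute in 15 µl. Keep the supernatants until you've confirmed recovery. Expect to retain roughly 60 to 80% of the real library, and try the worst one first.

Rerun 1 µl on a high sensitivity chip and judge the dimer by molarity, since it has about 2.5 times as many molecules per nanogram as your library. Quantify after cleanup, because both Qubit and qPCR count dimers. If a clear peak remains, pool the affected libraries according to their 320 bp molarity and repeat the 0.8x cleanup, as a pool tolerates losses better. If all six will be compared directly, I'd give the two clean ones the same treatment to keep size distributions matched.

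Should dimer still dominate, cut roughly 200 to 500 bp from a gel or use a Pippin on the pool, accepting lower recovery. If you end up short, add two or three PCR cycles only after the dimer is gone, then clean again.

For the next 1 ng prep, dilute the adapter to the kit's lowest input recommendation and add a second cleanup before PCR.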